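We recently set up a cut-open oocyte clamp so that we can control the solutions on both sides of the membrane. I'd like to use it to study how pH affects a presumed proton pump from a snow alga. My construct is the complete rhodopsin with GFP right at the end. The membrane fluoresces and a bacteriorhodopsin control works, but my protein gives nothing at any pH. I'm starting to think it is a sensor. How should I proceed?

Hold off on that interpretation. Fusing GFP straight onto the C terminus can eliminate a good pump's current, and changing solutions won't reveal that. Nor is an epitope a safe substitute. Your effort belongs mainly in the first two steps.

1. Delete GFP and restore the natural ending, changing nothing else. This isolates the tag's effect.

2. Build a version that also improves surface delivery, since an untagged pump can be too scarce to detect. Cut off any predicted N-terminal targeting peptide. In front, place residues 1–105 of the rat gastric H+/K+-ATPase β-subunit followed by Coccomyxa rhodopsin's first ten residues. After your protein, place the Kir2.1 Golgi trafficking signal, then eYFP, then the Kir2.1 endoplasmic reticulum export signal.

3. Divide one batch of oocytes among these two, your present fusion and your control. Inject about 30 ng of cRNA each, and keep them at 16°C with 1 µM all-trans-retinal for two to three days.

4. Illuminate at voltages from −120 to +30 mV. If deletion alone recovers current, suspect GFP. If the leader brings more surface fluorescence and more current, delivery was probably holding you back.

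5. Once you have a signal, exchange sodium for N-methyl-D-glucamine and chloride for aspartate. Proton pumping should continue. Hold internal pH steady and vary the outside over about pH 5.6–8.8. Expect current that remains outward but shrinks with acidity and hyperpolarization. If it reverses, check your clone, because a single change at the conserved helix III arginine can convert a pump to a channel.

6. If nothing responds, try untagged protein in a different assay, such as light-induced pH changes in a cell suspension.

Treat the layout as a first attempt. It is supported by essentially one rhodopsin, and whether the inserted signal helps through spacing, trafficking or both is unknown. Your side-by-side recordings will show whether it suits yours.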